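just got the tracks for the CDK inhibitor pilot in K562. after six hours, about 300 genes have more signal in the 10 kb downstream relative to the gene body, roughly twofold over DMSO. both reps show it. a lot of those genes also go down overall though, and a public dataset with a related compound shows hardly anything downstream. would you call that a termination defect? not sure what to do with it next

I wouldn't call it one yet. If the gene body halves while downstream background stays put, the ratio doubles without any extra readthrough, and that's my first suspicion.

Start with the data you have:

- Count body and downstream reads separately, on the correct strand, excluding expressed neighbours. If downstream counts rise, especially at genes with steady expression, readthrough is more credible.
- Look at the shape. Readthrough should run continuously from the poly(A) site and extend further than in DMSO. Separate peaks suggest independent transcription.
- Run the public data through your pipeline and check its library type, dose and timing. Poly(A) selection can hide readthrough, and related compounds can hit different CDKs.

If it holds up, treat for 30 minutes, two hours and six hours, in triplicate with matched DMSO. Run random-primed RT-qPCR on five or so genes, with amplicons in a late intron, across the poly(A) site, and about 2 and 8 kb downstream. Include no-RT controls and spike in by cell number, since CDK inhibition can lower transcription globally.

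An early rise relative to the intron would justify TT-seq or PRO-seq to test termination directly. A rise only at six hours points more towards secondary stress, which also causes readthrough.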